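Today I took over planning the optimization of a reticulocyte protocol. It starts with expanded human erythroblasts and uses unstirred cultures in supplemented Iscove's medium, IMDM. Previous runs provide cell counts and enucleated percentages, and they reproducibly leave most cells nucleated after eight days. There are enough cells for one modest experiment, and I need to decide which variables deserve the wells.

The customary plan is to titrate supplements and shift feeding times, but that keeps every well in IMDM, which may itself be the main restriction. Its composition differs from blood, and including 10% plasma does not solve the problem. Human plasma-like medium (HPLM) tends to give more cells and around double the enucleation at day 8.

My wells will therefore go to IMDM versus HPLM, paired within a minimum of three donors. I will hold density constant and supplement both with 500 µg/mL holo-transferrin, 3 U/mL erythropoietin and 2% human serum, which is all HPLM requires. After feeds on days 3 and 6, I will read the cultures on day 8. I will rank them by reticulocytes per seeded cell, meaning viable count times the CD235a-positive, DRAQ5-negative fraction, divided by input. Extruded nuclei must be excluded and morphology checked on cytospins.

The pairing matters because the benefit has not been widely replicated. The responsible ingredients are also unknown, so I have no basis for simply adding a few to IMDM.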